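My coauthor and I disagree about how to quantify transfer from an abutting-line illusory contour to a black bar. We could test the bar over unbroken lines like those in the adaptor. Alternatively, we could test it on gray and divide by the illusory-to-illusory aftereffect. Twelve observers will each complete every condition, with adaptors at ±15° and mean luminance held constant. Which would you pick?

Individual differences are the familiar reason for normalising, but each of your observers already serves as their own control.

What concerns me is a ratio whose two terms differ in something besides the intended variable. Aftereffects are stronger when adaptor and test share their incidental surroundings, perhaps because adaptation is conditional on context, and division cannot cancel an advantage that only one term enjoys.

Your denominator keeps the lines throughout, while your numerator loses them at test. The ratio will run low even at constant luminance, exaggerating the separation between contour mechanisms.

Take the first route, since transfer should be measured on a background resembling the adaptor's. Match the inducers' orientation, width, spacing and luminance, omit the offsets, and position the lines halfway between the adapting ones. Include gray and short orthogonal lines as mismatched comparisons. Subtract each background's unadapted baseline, then compare the shifts directly within observers, with bar-to-bar adaptation as your reference.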